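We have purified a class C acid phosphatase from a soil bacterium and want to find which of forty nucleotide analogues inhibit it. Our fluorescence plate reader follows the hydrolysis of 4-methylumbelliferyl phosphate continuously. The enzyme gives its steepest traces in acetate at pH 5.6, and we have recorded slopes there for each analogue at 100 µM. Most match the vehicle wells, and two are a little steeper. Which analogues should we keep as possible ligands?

Measure all forty at pH 8 as well before rejecting any. The reason follows from what a slope contains.

A blank-corrected slope is F = g·v, where v is the reaction rate and g is the fluorescence per unit of product. Because g depends on pH, divide by the vehicle slope in the same buffer. Provided the analogue does not quench fluorescence, g cancels:

R(pH) = F(analogue)/F(vehicle) = v(analogue)/v(vehicle).

R still depends on binding and turnover, and both can change with pH. Choosing the optimum maximises the denominator but does nothing to minimise R. An analogue can therefore stimulate at pH 5.6 and inhibit at pH 8.

Use Tris for the second plate, match the salts, and read for longer if the traces are shallow. Keep any analogue whose R falls reproducibly below control scatter at either pH, and never average the two ratios. Give the two stimulators a dose series at both.

Evidence for outright reversal is thin and its cause is unknown, so confirm hits in a second buffer.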